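A cell marker earns its reputation in a limited survey, and elsewhere it may label cells that the survey missed.

In the early chick retina, a protein traditionally used to recognize the neurons of the optic nerve also appears briefly in the precursors of other neurons. Counting stained cells therefore overstates that one class.

In irradiated rat brain, a marker for the precursors of cells that insulate nerve fibers also turns up on dividing immune cells. Their multiplication gets added to the precursors' response, making it look larger than it is.

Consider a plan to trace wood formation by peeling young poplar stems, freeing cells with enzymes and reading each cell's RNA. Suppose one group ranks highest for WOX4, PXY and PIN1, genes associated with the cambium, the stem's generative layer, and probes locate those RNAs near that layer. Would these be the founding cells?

That inference also trusts borrowed markers to exclude everything else. Poplar's counterpart to those immune cells is the ray, a spoke of living tissue that expresses all three genes and reaches the cambium. With most true founders peeled away, an endpoint can pass both tests, turning its history backward.

Laboratories disagree on how widely this applies, so check before assigning direction. Use a laser to collect visually identified rays, vessels and fibers, and match the groups against their complete RNA profiles. If the supposed founders match rays in both overall expression and enriched genes, put them at the end of their lineage.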